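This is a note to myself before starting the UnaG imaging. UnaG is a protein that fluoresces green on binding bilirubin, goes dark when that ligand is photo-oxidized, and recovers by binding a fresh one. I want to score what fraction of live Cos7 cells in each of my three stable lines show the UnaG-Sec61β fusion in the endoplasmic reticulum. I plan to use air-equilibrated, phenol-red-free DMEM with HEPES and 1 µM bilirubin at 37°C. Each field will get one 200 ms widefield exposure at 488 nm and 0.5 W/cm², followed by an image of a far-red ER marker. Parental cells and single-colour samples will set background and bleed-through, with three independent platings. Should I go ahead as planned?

What I need from each cell is a yes or no, so I should ask what could fake either answer. The obvious false negative is a cell that contains the fusion but goes dark while I image it. My dose is 0.5 W/cm² for 0.2 seconds, or 0.1 J/cm², which is about 2.5 × 10¹⁷ photons per square centimetre. Taking an absorption cross-section near 3 × 10⁻¹⁶ cm², from what I know of UnaG's extinction coefficient, that means roughly 75 excitations per molecule. Photo-oxidation would have to be extraordinarily efficient to erase the image in so few cycles. Even partial loss would leave the photons already collected, and with one exposure per field I am not relying on recovery.

Could the protein be dark because it never found ligand? I know that UnaG binds bilirubin with subnanomolar affinity and that bilirubin enters cells, so 1 µM is ample, particularly with no albumin listed to compete for it. Oxygen permits the photo-oxidation, but at this light dose removing it would only stress the cells. HEPES and the riboflavin in DMEM can generate peroxide under illumination, but a fifth of a second gives that little chance to rearrange the ER.

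A false positive deserves more thought. Bilirubin is lipophilic and could collect in ER membranes, so might I see a green network without any fusion there? Unbound bilirubin barely fluoresces, and parental cells in the same medium would show that pattern too, along with any autofluorescence. Leakage from the far-red marker would give perfect apparent colocalization, but the single-colour samples would expose it. Free UnaG cleaved from the fusion would fill the cytosol and nucleus, which I can distinguish from tubules in the thin periphery of a Cos7 cell.

That leaves the denominator. The marker shows me cells whether or not they are green, so negative cells get counted, and three independent platings will show how reproducible each fraction is.

Each rival explanation is either implausible at this dose or already distinguishable by my controls. I am confident in the design and will go ahead as planned.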